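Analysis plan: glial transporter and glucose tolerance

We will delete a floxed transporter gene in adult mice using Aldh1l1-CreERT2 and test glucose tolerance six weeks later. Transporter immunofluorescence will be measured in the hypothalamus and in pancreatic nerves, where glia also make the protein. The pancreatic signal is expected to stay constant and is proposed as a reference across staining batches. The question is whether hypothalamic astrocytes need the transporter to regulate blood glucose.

Use Cre-negative floxed littermates, given the same tamoxifen, as the reference in every staining batch. Pancreatic nerves cannot be presumed constant, because this driver lowers Cav2 in nerves of tumor-bearing mouse tongue, probably through Schwann cell recombination. Whether that extends to our protein and organ will be checked. If it does, normalizing to nerve would understate hypothalamic loss.

We will stain tumor-free pancreas from both genotypes for the transporter, a Schwann cell marker and an axonal marker. Nerves will be outlined independently of transporter signal, and background-subtracted intensity in the glial area will be averaged to one value per mouse.

A decrease limited to Schwann cells will classify them as targeted. Unchanged staining, or an accompanying axonal decrease, will prompt confirmation of brain induction and deleted-allele PCR on nerve.

Liver also expresses Aldh1l1, which matters for a glucose endpoint, and ganglionic glia remain candidates as well. A local hypothalamic manipulation would be the first follow-up to try. Whatever the pancreatic result, this study will report any change in tolerance as an effect of deletion in Aldh1l1-expressing cells.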